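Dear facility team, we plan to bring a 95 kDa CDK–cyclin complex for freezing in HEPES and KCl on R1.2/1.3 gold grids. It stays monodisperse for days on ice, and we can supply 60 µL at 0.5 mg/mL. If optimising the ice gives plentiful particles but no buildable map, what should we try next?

Aggregation in transit would be many people's first concern, but your sample's stability on ice answers that.

What ice optimisation leaves uncontrolled is how the particles lie. They can crowd into a single orientation, probably through one face adsorbing at the air–water interface, so that abundant images still give a map blurred in one direction. Small kinase–cyclins can do this severely, and further blotting trials could just exhaust your stock. Detergent often needs several times more protein, while tilting fills only part of the gap.

If the angular distribution is narrow, try 200 µM of the 21-residue, lysine-rich additive peptide, mixed on ice with protein at 0.4 mg/mL. It can enable maps near 2.3 Å, although its superiority to other rescues is unproven. Bring it to the first session so that we can freeze a peptide-free control alongside. We will screen at least 500 movies and require broad views and unstreaked 3D density before booking the main run. If bias persists, consider trimming flexible domains before turning to detergent or tilt.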